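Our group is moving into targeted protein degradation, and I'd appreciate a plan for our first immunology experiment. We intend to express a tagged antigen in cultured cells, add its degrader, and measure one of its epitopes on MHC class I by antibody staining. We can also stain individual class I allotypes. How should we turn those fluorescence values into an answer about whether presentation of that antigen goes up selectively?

Total staining for the allotype that carries an epitope can rise when that single antigen is degraded. This is established only for H-2Kb with a model antigen in mouse BMC-2 macrophages, but it costs little to allow for in your cells. Using that total as a denominator would cancel part of your effect, and using it as a negative control could make a selective response look general.

Prepare cells with the tagged antigen, with an untagged version, and with no antigen. Expose all three to degrader and vehicle, sampling from 30 minutes to 30 hours. Include two hours, which is roughly when the BMC-2 epitope signal peaks.

Use separate stains for the complex, its presenting allotype and an allotype that cannot bind the epitope. Take the antigen-free cells' fluorescence off the complex readings. Then 100 × (1 − untreated/treated) gives the percentage of treated signal owed to the degrader. List the presenting allotype's total beside it as another finding.

Conclude that the increase is selective when the antigen-free cells, the untagged antigen and the non-presenting allotype all remain unaffected.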